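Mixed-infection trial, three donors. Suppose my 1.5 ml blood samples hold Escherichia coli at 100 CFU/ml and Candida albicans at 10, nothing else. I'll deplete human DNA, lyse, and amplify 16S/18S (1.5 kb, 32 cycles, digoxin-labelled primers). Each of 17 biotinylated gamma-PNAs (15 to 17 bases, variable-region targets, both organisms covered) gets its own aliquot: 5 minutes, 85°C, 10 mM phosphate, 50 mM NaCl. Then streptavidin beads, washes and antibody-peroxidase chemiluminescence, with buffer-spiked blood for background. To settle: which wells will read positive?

Each sample starts with about 150 E. coli cells and 15 yeast cells. During human DNA depletion, their envelopes should shelter their genomes, and lysis then releases the ribosomal genes, provided it breaks the yeast wall.

The first concern is that the rarer yeast is lost in transfers or outcompeted during PCR. However, each E. coli genome carries seven ribosomal operons, whereas each yeast carries roughly a hundred repeats. Both therefore supply on the order of a thousand templates, and they use different primers. Nearly all the yeast would have to be lost to silence its well after 32 cycles.

The amplicon next spends five minutes at 85°C in modest salt, near its melting range. Its partner strand could conceivably exclude the probe on cooling, but a matched gamma-PNA binds more tightly than DNA and should stay attached through capture and washing. Mismatches strongly weaken such a short probe's binding when hot. Only probe-bound amplicons link biotin to the digoxin label, so the rest wash away.

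The E. coli and C. albicans wells should read positive for all three donors, along with any broader probe that matches either organism. The others should stay near the buffer-spiked background. Brightness need not follow the 10:1 cell ratio.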